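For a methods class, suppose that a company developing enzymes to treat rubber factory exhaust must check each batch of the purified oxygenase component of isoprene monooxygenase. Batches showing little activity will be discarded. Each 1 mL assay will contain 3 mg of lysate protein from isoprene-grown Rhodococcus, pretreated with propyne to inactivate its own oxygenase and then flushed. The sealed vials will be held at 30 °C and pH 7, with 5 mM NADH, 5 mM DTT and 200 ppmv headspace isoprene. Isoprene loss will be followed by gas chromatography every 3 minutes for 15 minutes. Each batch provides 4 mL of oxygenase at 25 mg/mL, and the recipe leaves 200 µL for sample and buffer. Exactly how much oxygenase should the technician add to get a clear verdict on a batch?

The tempting answer is the maximum, 0.2 mL × 25 mg/mL = 5 mg. Supply permits it, since each batch contains 4 mL × 25 mg/mL = 100 mg. However, the oxygenase depends on the lysate's fixed supply of reductase, ferredoxin and coupling protein.

If oxygenase makes up roughly 5 to 10% of lysate protein, which is an assumption, those partners normally serve 3 mg × 0.05 to 0.10 = 0.15 to 0.3 mg. Adding 5 mg would supply at least 5/0.3, or about 17 times, that amount. The rate would probably plateau, allowing a mostly dead batch to pass. It could even fall if excess oxygenase divided the scarce coupling protein and ferredoxin among different molecules, condemning a good batch. The inactivated native oxygenase remains present and may also compete for those partners.

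Too little enzyme carries the opposite risk, because repeated sampling and absorption into the septum also remove isoprene and could obscure a slow rate. A dose near the native amount is the best compromise.

The other ingredients are less troubling. Flushing should remove free propyne. NADH is ample at 5 mM × 1 mL = 5 µmol, since an illustrative 10 mL headspace holds about 400 µmol of gas × 0.0002 = 0.08 µmol of isoprene. DTT can generate peroxide in air, but 15 minutes limits the exposure, and a small sample minimizes carryover of storage buffer.

The technician should add 12 µL of oxygenase (0.012 mL × 25 mg/mL = 0.3 mg) and 200 − 12 = 188 µL of buffer. A good batch should give steady isoprene loss. Confidence is fairly high in avoiding the maximum, but only moderate in this exact dose. Before any batch is discarded, a known active preparation should be tested at 6, 12 and 24 µL to confirm that the rate is measurable and still rising with dose. Each run should also be corrected against treated lysate given buffer alone.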